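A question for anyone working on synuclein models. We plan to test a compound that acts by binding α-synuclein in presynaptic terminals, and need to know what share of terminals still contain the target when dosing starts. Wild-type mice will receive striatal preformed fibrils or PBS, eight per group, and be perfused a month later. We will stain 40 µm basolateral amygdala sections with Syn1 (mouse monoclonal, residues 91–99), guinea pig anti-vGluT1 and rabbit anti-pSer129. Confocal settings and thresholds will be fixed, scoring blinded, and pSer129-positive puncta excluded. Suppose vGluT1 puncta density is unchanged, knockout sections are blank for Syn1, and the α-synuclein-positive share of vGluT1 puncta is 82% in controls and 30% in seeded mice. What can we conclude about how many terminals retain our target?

The share of stained terminals falls from 82% to 30%, so let us ask what could produce that drop. Unchanged vGluT1 density argues against wholesale terminal loss. Blank knockout sections support the antibody's specificity, and fixed settings with blinded scoring make observer bias unlikely. Poor penetration into thick sections should affect both groups similarly.

Now consider what a negative punctum means. It has too little accessible Syn1 epitope to cross your threshold. Seeding could cause that by drawing soluble synuclein out of terminals into inclusions elsewhere, which would be real loss of target, although a dim terminal need not be empty.

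But residues 91–99 lie at the edge of the region that packs into the fibril core. Synuclein that has assembled or changed shape within a terminal could hide that epitope while remaining present. The treatment could therefore alter detection itself, and neither the knockout nor the PBS group tests that possibility.

Does excluding pSer129-positive puncta solve this? It removes phosphorylated deposits, but assemblies need not be phosphorylated, and truncation can remove serine 129 altogether. It also discards terminals that plainly contain synuclein. Depletion and masking could thus give the same picture, with very different implications for a compound that binds the protein.

My reading is that 30% of the scored excitatory terminals have detectable Syn1 staining, and that this is an approximate floor for those containing synuclein. You cannot conclude that the other 70% lack your target. Before using the number for dosing, stain adjacent sections from both groups with a knockout-validated antibody against the exposed C-terminal region, upstream of serine 129, and score them identically. A share returning toward control values would indicate masking, whereas one staying near 30% would support depletion. I am confident that accessible epitope has fallen, but quite unsure how much of that represents missing protein until this comparison is made.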